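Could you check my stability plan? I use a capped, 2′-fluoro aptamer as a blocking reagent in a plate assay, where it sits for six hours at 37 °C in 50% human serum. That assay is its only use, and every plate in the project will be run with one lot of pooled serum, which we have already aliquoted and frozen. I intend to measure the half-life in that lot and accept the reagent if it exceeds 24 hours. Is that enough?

Run the time course in your reserved lot under the plate conditions, just as you propose. A single serum and a fixed cutoff mislead when the result has to stand for other people's blood, as it does for a drug candidate, because nuclease activity varies widely between sera. That calls for several sera and a clinically validated comparator. Your reagent will only ever meet the lot you are testing, so neither addition would change your decision.

Thaw an aliquot as you would for a plate, and incubate the aptamer at its working concentration in 50% serum at 37 °C. Collect replicate samples at 0, 1, 2, 4, 6 and 24 hours, making the zero by adding aptamer to serum that is already quenched. Measure the intact fraction on a denaturing gel, fit exp(−kt), and calculate the half-life as 0.693/k. If more than half remains at the end, simply report that it exceeds 24 hours.

Your cutoff corresponds to at least 84% remaining after six hours. If it passes and the incubated material still blocks its target, use it.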